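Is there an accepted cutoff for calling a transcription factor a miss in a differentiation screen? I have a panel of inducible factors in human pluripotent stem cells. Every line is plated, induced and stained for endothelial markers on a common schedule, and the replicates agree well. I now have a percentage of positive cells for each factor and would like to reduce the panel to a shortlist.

No cutoff is safe when each factor has been tried under one condition. Your replicates can agree closely while all sharing a culture setup that holds a good factor back.

Two choices deserve attention first. One is passaging: a sparse reseed can move SOX17 from a few percent VE-cadherin-positive cells to around four in ten. The other is base medium: undisturbed ETV2 cultures can convert about three times as well in plain DMEM/F12 as in LaSR basal.

Build your shortlist this way.

1. Induce every factor in those two media and in mTeSR, with matching supplements and uninduced wells.
2. On day 2, leave half the wells alone. Dissociate the rest and reseed on laminin-511 fragment at about 18,000 cells/cm², maintaining induction and adding 5 µM Y-27632.
3. Record each marker separately, along with converted cells per starting cell, corrected for the share reseeded.
4. Order factors by their best condition.

Reseeding has little support beyond SOX17, and some lines gain VE-cadherin without it, so repeat promising conditions in another line. Call a miss only when expression is verified and changing density and induction length also fails.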